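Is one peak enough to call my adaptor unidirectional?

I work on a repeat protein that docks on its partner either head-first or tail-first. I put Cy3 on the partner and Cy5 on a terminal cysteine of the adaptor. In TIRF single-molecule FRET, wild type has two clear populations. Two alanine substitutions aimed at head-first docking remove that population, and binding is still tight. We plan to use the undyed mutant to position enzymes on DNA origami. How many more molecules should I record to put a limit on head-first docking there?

Best answer:

No number of extra molecules will give you that limit, because they will all carry dyes.

Cy5 has different neighbors in the two poses and can destabilize just one, even from a terminus. Your wild-type histogram shows only that both survive labeling. Add substitutions that shift the odds a mere two- or threefold, and an already depleted peak can sink into the background. Tail-first docking keeps binding tight, while head-first could still be the majority on your origami. Evidence on how often this happens is thin, so test your own mutant.

1. Model the dyes in both poses, and find sites away from both interfaces and the alanines.
2. Set up a readout that needs no dye. Pulling works if the poses differ mechanically. Attach each protein at a defined site, and accept only curves where a known marker domain unfolds on each side.
3. Assign poses from complete curves, since the stronger complex can rupture at low force after a stabilizing domain unfolds. Verify that speed leaves the proportions unchanged and that mutations against opposite poses move them opposite ways.
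4. Compare wild type by pulling and FRET. A smaller head-first share in FRET warns that your substitutions will look too effective.
5. Most importantly, pull on the mutant both with and without dyes. Include both wild-type forms if possible, but they cannot replace this pair, because the effects need not be additive.
6. Turn each head-first fraction f into f/(1−f). The dyed-to-undyed ratio is the labeling bias. The undyed mutant-to-wild-type ratio is what your alanines achieved.
7. Report the undyed mutant's fraction, and repeat FRET with Cy5 relocated as a further check.

Brief contacts may favor the faster-forming pose, so vary contact time if your origami incubates for long. Meanwhile, head-first occupancy could be anywhere from almost none to almost the wild-type level.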